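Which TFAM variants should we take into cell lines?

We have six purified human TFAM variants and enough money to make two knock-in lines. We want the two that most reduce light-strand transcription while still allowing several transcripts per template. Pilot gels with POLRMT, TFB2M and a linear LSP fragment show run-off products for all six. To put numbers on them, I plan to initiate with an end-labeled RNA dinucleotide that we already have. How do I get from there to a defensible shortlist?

Change the primer before you rank anything. Use the trinucleotide corresponding to +1 through +3, carrying the label on its 5′ phosphate.

Those three bases are identical, which makes this sound like a recipe for slippage. In practice it extends cleanly, whereas the dinucleotide slips and can add the +4 nucleotide too soon, stranding label in a dead-end product. Shifting the trimer to end on the different base at +4 also gives poor priming. Your cutoff is an absolute yield, so inefficient priming could make you reject a useful variant as nearly inactive. There is no established correction factor.

1. Verify the primer with wild-type TFAM, as the support for it is qualitative and longer primers are unvalidated. Offer only the repeated nucleotide in one reaction, where a ladder would reveal slipping. Offer only the +4 nucleotide in another, where you want strong single-base extension.
2. Confirm on a denaturing gel that four unlabeled NTPs give the full-length product. Adding one base does not prove that a chain can continue.
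3. Combine about 100 nM template, retaining around 50 bp upstream, with 1 µM POLRMT and 1 µM TFB2M. Increase primer until yield stops rising and primer comfortably exceeds product.
4. Run a concentration series around 300 nM for wild type and every variant. Surplus TFAM is inhibitory, so a single dose can mislead.
5. Pick one sampling time at which all reactions are linear, typically between 5 and 15 minutes.
6. Stop electrophoresis before free primer runs off. Multiply the run-off band's share of lane counts by total primer concentration, then divide by template concentration to obtain primed transcripts per template.

Activated wild type should give around 5–10. Once that control behaves, choose the two variants with the largest reproducible deficits across the titration that still meet your minimum yield.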